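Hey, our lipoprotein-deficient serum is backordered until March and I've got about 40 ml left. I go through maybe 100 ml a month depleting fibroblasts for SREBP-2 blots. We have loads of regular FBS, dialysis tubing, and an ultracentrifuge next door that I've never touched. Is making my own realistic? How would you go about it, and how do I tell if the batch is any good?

Yes, it's realistic. I'd float the lipoproteins off with KBr, which takes about a week. Your 40 ml will last about 12 days, so book the centrifuge now and process 300 ml of one FBS lot.

- Dissolve 0.33 g of solid KBr per ml of serum, stirring gently. Weigh 1 ml to confirm a density of about 1.21 g/ml.
- Spin at about 200,000 g for 40 to 48 hours at 10 °C in a 70 Ti or similar, with minimal braking. Have the owner help with filling, sealing and balancing, and check the speed limit, which often drops above 1.2 g/ml. Rinse the rotor afterwards, since KBr is corrosive.
- Remove the top quarter to third of each tube, even if the lipoprotein layer is faint. Mix and keep the rest, including the viscous protein at the bottom.
- Dialyze in 10 to 14 kDa tubing against 5 liters of cold 150 mM NaCl, with five or six changes over two to three days.
- Adjust with saline to the starting protein concentration, filter at 0.22 µm and freeze aliquots at -20 °C.

To check the batch, measure total cholesterol against the starting FBS with a fluorometric kit, aiming for about 90% removal. Then give fibroblasts 16 to 24 hours in FBS, commercial LPDS, your batch, or your batch plus 1 µg/ml 25-hydroxycholesterol and 10 µg/ml cholesterol. Yours should induce nuclear SREBP-2 as well as the commercial serum does, and the sterols should suppress it. Sick cells suggest leftover KBr, so dialyze longer. High cholesterol suggests carryover from the top layer.

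If you can't get centrifuge time, stir FBS overnight at 4 °C with 20 mg/ml fumed silica, pellet the silica and filter. This strips lipids more broadly and removes some proteins, so validate it the same way.

Set aside 5 ml of the commercial serum today as your reference.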